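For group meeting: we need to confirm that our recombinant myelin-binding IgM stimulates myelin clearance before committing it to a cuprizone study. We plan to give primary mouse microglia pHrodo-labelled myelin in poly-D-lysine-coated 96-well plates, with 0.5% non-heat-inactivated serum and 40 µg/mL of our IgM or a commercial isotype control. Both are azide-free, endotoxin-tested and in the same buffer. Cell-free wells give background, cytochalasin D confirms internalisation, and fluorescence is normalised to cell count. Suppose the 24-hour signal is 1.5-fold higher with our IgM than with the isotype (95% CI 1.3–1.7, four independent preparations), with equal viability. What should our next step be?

An interval of 1.3 to 1.7 across four preparations makes chance an unattractive explanation, so we should ask what produced the difference. Surface binding or extra cells seem unlikely, given pHrodo's need for acidification, the cytochalasin control and our normalisation. Azide, endotoxin and buffer are also accounted for.

Our serum retains complement, but that belongs in the experiment. IgM can promote uptake by depositing C3 fragments for microglial CR3 to recognise, and both arms get the same serum. Dependence on complement would tell us about mechanism without undermining the result.

The comparator is harder to dismiss. We are treating the commercial isotype as equivalent to adding nothing, yet it is a real antibody, typically from a myeloma or hybridoma, whose specificity may be unknown and whose validation is often for staining. IgMs are frequently polyreactive, and some bind phospholipids exposed on damaged membranes. At 40 µg/mL for a day, ours could be up against a control that masks uptake signals on myelin debris or acts on the microglia themselves. If that control opsonises myelin, we have underestimated our antibody. If it cuts uptake by a third, an entirely inactive antibody would give exactly our 1.5-fold result. None of our wells separates these cases, because neither cell-free background nor cytochalasin measures ordinary uptake without IgM, and repeating the same comparison would only reproduce the ambiguity.

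Real stimulation still seems the likelier explanation. However, the claim we need is that adding our antibody increases clearance above what microglia already do, and another set of plates is cheap beside a couple of months of cuprizone work.

Our next step is therefore to run the assay with a buffer-only arm alongside both antibodies, keeping myelin, serum and cell preparations identical. We will commit to the animals if our IgM clearly exceeds that baseline as well as the isotype. If it merely matches buffer, we will attribute the difference to suppression by the control and hold the study.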